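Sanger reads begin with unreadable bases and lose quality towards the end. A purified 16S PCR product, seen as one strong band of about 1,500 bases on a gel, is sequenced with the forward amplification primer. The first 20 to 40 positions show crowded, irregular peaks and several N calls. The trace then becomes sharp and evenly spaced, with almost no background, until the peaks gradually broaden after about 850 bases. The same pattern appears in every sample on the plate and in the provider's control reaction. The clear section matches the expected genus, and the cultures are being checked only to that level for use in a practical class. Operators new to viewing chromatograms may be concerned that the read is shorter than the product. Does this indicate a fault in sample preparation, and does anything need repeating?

No, this is a normal, good Sanger read, and nothing needs repeating. Sharp peaks with almost no background show that the template was clean, and the same pattern in the provider's control confirms that the poor ends come from the method itself.

The first 20 to 40 bases are unreadable because very short fragments do not separate regularly in the capillary. Towards the end, fragments differing by one base become progressively harder to resolve, so the peaks broaden. A single reaction usually gives about 700 to 900 good bases, however long the PCR product is.

Trim each read to the clear section, by eye or with a quality cutoff of about Q20, and use that for the database search. The remaining 800 or so bases are ample to confirm the genus, so the cultures can go ahead for the class. If nearly the whole gene is ever needed, sequence the same product with the reverse primer and assemble the two reads.

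One of these traces, with the trimming points marked, would make a useful reference for new operators.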